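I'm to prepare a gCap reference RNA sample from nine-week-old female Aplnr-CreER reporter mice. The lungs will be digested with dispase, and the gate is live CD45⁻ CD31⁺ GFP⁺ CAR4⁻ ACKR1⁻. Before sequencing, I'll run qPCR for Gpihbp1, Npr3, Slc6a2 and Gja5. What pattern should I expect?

This scheme takes everything with a label and then subtracts. Subtraction helps only if the unwanted cells that carry the label also carry the excluded markers. Otherwise the gate looks stricter while collecting much the same mixture.

CAR4 removes aerocytes, which are scarcely labeled anyway, and ACKR1 removes venous cells that are largely GFP-negative. I therefore expect strong Gpihbp1 and Npr3, probably with some venous Slc6a2 and arterial Gja5 that our reference would misassign to gCap cells.

The sample would be gCap-enriched rather than pure. Arteries and veins hold about 4% of this driver's labeled cells in tissue, perhaps more given hard-to-see vessels, and labeled venules express both my capillary markers. Their share of a sort is unknown. For a reference, I'll test CD157⁻ Kit-high gating against the parent and rejected fractions, and keep it if Slc6a2 and Gja5 fall while Aplnr holds.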